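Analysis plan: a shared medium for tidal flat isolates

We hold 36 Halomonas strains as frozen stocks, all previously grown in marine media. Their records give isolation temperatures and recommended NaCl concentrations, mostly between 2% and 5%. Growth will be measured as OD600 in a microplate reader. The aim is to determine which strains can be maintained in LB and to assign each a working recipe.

The primary condition will be LB at 8% NaCl regardless of the recorded recommendation, made with 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre. LB at 2% will run alongside as the fallback. Salt requirements shift with the base medium and are often higher in LB, so testing only the recorded levels would exaggerate the need for marine media.

Strains will be precultured in each test medium at 28 °C or 37 °C, whichever is closer to their isolation temperature. The original medium will serve as a viability control, and no stock will be scored negative before day 14.

Triplicate curves will start at OD600 0.05 and run to stationary phase, with separate blanks for each recipe. Growth rate will be the slope of ln(OD600) against time across at least two exponential hours. Rate and maximum OD600 will together determine the assigned salt level, subject to successful subculture.

Strains negative at 8%, 2% and their recorded level will remain in marine medium. We will report a nutrient requirement only where supplying that nutrient restores growth.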